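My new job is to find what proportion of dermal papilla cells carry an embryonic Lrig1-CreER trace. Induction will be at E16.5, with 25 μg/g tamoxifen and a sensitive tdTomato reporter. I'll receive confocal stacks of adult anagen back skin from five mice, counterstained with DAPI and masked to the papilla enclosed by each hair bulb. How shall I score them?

I'll be counting by one marker, so I should ask who else might carry it. When a marker is what assigns cells to a population, every unexpected carrier inflates that population. This driver certainly has other carriers. Efficient induction at E16.5 takes it into reticular dermis, much of the dermal sheath and occasional Sca1+ cells of the adipocyte layer. A count of red cells across the skin would overstate the upper dermal population.

But that error needs colour to be deciding identity. In my stacks, position inside the bulb has already decided it, and sheath, reticular dermis and fat lie outside the mask. Red only has to tell me whether a known papilla cell is traced.

An ordinary count will do. I'll count nuclei in red cells, divide by all nuclei within the masks, and report one proportion per mouse.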